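In fission yeast carrying a pericentromeric ade6+ silencing reporter, the color of a desilenced colony depends on the endogenous ade6 allele. Complete loss of H3K9 methylation gives faint pink to nearly white colonies with a missense allele, but visibly darker, pink ones with a deletion allele. In the deletion background, picking only whites discards the classic heterochromatin mutants, so pick pinks matching a control that lacks the H3K9 methyltransferase.

Results differ between labs, so before screening, streak your parent, that control with the same ade6 allele, and a native ade6+ strain on one low-adenine YES plate, and read it after four days at 30 °C. If the control is clearly pinker than the ade6+ strain, match its shade; otherwise, take all pale colonies.

Whiter does not mean more complete heterochromatin loss. In the deletion background, some chaperone mutants are nearly white yet keep subtelomeric heterochromatin, and some transcription mutants can look similar. Why they are whiter is unknown. A colony can even be white with the reporter still silenced, when misplaced heterochromatin shuts off a gene needed to make the pigment.

Restreak candidates beside the controls. Do not rank them by vigor without adenine, because chaperone mutants can outgrow the methyltransferase mutant there. The near-white chaperone mutants are also slow-growing and temperature-sensitive, so check growth on rich medium and try healthy candidates first. Keep the others, since they can still be real silencing mutants.

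Confirm desilencing by RT-qPCR of the reporter. To classify candidates, measure subtelomeric tlh or mating-type cenH transcripts, which rise strongly with general heterochromatin loss. Include methyltransferase and RNAi mutants as controls. RNAi mutants are also pink but usually keep both loci silent, although they sometimes express tlh. Follow with H3K9me2 ChIP at pericentromeric dg repeats and tlh, relative to act1. Complete loss gives background signal at both, whereas RNAi mutants keep about a third to half of the wild-type dg signal and retain the mark at tlh.

The allele effect holds for otr1R(SphI)::ade6+ on low-adenine YES after four days at 30 °C, with ade6-DN/N as the deletion, ade6-m210 as the missense allele and clr4∆ as the methyltransferase control. With the missense allele, picking faint pink to nearly white colonies is still right. Check before relying on these shades with other alleles, reporter sites or media, and do not assume that every pink is a true hit.

By default, confirm your ade6 allele, pick colonies matching the methyltransferase control, and verify them by RT-qPCR. Save whiter colonies separately, because they can reveal other real silencing factors.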